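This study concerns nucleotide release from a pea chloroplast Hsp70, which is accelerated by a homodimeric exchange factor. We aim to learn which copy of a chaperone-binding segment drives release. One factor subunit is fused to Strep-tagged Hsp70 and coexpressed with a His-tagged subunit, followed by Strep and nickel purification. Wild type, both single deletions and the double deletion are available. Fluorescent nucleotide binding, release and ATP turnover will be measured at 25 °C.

**Eligibility.** A construct will enter the primary comparison only if it remains intact under assay conditions. Contacts with Hsp70 may stabilize the assembly, so deleting the fused segment could liberate the His-tagged subunit without altering the dimer interface. That subunit would form wild-type dimers, which might drive release in trans. Ranking rates alone could then make the critical segment appear unnecessary.

**Preparation.** We will compare early and late nickel fractions on gels. Homodimers bear two His tags and elute later, so a late excess of the unfused chain will flag reassortment. Only early, stoichiometric fractions will be pooled, gel-filtered cold and assayed promptly. Cooling appears to limit dissociation but cannot guarantee stability.

**Deciding measurement.** All four constructs will undergo size exclusion with multiangle light scattering at 25 °C in assay buffer, as near assay concentration as detection allows. Passing requires a single species of the predicted mass, without free dimer or assemblies around twice that mass. Elution position will not suffice, because flexible regions affect migration.

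**Kinetics.** Controls will include Hsp70 alone and unfused mixtures. Retained activity will be calculated from rates as (mutant − double deletion)/(wild type − double deletion). We will flag any mutant that resembles the unfused wild-type mixture, or whose binding, release and turnover results disagree.

**Interpretation.** An intact mutant with near-normal activity will show that its remaining segment is sufficient. If both single mutants stay intact without exchanging subunits, we will compare them directly. Unstable preparations will be reported as mixtures and excluded from the assignment, since high rates may reflect rescue and low rates may reflect disassembly.

**Follow-up.** Finding free dimer would not establish rescue, and the size of any bias here is unknown. We will test its plausibility by titrating wild-type factor into the double deletion and measuring whether release recovers.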